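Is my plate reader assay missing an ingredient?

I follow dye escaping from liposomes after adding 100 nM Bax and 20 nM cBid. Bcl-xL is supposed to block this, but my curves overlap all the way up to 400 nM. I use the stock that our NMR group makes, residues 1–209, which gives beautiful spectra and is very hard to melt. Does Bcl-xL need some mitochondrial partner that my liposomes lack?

Switch to full-length Bcl-xL, residues 1–233, before hunting for a partner. The NMR construct omits the tail that anchors the protein in membranes. That suits solution work, but it can raise the dose needed against Bax by a hundredfold or more. Good spectra and a high melting point show only that the remaining domain is folded.

Tag the new protein at its N terminus and confirm the tail by intact mass or isoelectric focusing. It can be clipped in E. coli, and the product still carries the tag and looks normal on an ordinary gel. If yours is clipped, try inclusion bodies or cell-free production with nanodiscs.

Keep your Bax and cBid as they are, and run both constructs from 8 to 500 nM on one plate. Subtract background leakage and divide by release without Bcl-xL. Expect intact protein to protect in the tens of nanomolar. Extend the short construct to 5–10 µM, since its potency depends on the assay. If full-length protein protects your liposomes, no extra partner is needed.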